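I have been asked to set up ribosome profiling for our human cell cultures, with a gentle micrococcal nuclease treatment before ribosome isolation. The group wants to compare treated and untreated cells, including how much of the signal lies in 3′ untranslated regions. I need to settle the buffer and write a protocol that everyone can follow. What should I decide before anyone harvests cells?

Gentle micrococcal nuclease digestion leaves a bigger 3′UTR read share at 350 mM salt than at 100 mM, about a fifth, and harder digestion shrinks it. That is established in U2OS cells with sucrose cushions. So I cannot count on extra salt as a cleanup, and must specify it alongside enzyme dose and time. Since not every lab gets the same result, I will split our cells before lysis and sequence duplicates of gentle low-salt, gentle high-salt and heavy high-salt digests. If either change lowers the share beyond duplicate variation, I will adopt it and lock the conditions for every sample.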